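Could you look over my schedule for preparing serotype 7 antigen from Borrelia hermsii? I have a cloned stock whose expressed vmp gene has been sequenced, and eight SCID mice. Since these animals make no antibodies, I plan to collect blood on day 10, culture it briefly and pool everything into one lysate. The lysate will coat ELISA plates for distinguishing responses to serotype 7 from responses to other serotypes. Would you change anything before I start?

Harvest earlier, and expect most day-10 cultures to be mixed. Gene conversion switches vmp spontaneously, so variants accumulate beside the founder even without antibodies. Try day 3, but confirm it by typing serial pilot samples, because the limited evidence for undetectable switching that early comes from immunocompetent mice. Keep outgrowth short. Before pooling, amplify each culture's expression locus and compare its digest and sequencing trace with the inoculum's. Extra bands after complete digestion or overlapping peaks suggest a mixture, even when serotype 7 is the best match. Pool only cultures pure enough for your ELISA.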